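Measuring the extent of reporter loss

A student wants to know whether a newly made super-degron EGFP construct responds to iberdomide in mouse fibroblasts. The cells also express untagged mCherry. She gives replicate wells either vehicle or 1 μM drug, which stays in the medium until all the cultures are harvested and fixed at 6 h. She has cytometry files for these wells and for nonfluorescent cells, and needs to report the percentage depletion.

A dose this high causes trouble when cells must recover: after washout of 0.1–1 μM, the reporter climbs at 3 h and slips back by 6 h, which is why reversible experiments start near 10 nM. These cells remained in drug until fixation, so the ordinary endpoint calculation is valid. Take geometric means in the mCherry-positive gate and calculate (EGFP − background)/mCherry for each well. Percentage depletion is 100 × (1 − treated ratio/vehicle ratio). The student can report the mean and spread across replicates without changing her dose.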